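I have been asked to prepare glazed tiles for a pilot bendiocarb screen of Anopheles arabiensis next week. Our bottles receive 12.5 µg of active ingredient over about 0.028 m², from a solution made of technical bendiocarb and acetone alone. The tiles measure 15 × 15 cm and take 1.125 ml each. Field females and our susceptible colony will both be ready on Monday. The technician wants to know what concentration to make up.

The coating solution contains only bendiocarb and acetone, which makes this a straightforward conversion. The large loss of potency on tiles, roughly 10 to 200 times, concerns compounds that need the adjuvant MERO, such as clothianidin and flupyradifurone. With those I would have to settle the adjuvant level and search a very wide dose range. Bendiocarb in plain acetone performs similarly on both surfaces, so I will match the dose per area.

The bottle carries 0.0125 mg ÷ 0.028 m², or about 0.446 mg/m². A tile covers 0.0225 m² and therefore needs about 0.010 mg. Delivering that in 1.125 ml calls for 0.0089 mg/ml, so I will ask the technician for 8.9 µg/ml in acetone.

We will keep drying and exposure times consistent and include the usual acetone blanks, susceptible females and standard bottles. The colony will show whether the coating is working. Tile discriminating doses have not been validated, so any formal report will use the bottle results. The pilot can go ahead on Monday.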